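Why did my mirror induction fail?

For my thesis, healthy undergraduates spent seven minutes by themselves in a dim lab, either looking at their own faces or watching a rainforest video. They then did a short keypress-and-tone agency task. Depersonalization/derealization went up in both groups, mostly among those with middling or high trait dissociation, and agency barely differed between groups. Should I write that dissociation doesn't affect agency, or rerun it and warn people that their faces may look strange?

Your mirror may have worked perfectly well. The trouble is that the rainforest probably worked too. Passively watching nature footage alone in dim light can bring on detachment in just the people you describe. With both groups dissociating, similar agency scores cannot show that dissociation has no effect. Warning about facial illusions brings no reliable gain, so put your effort into the control.

1. Rerun with controls reading a neutral factual piece, such as popular art history, with identical room, lighting and timing. Say, "Please read this article until I ask you to stop." Keep the video only as an extra group.
2. Assess trait dissociation on a separate day.
3. Rate detachment and absorption separately at baseline, after induction and after the task. Expect that readers may become absorbed too.
4. Start the task immediately, and add an agency questionnaire, which can give a different answer.
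5. Fit condition × time × trait to the ratings, accounting for repeated measures. Compare reading with the other groups combined, then video with mirror.

Evidence for reading, and for the implicit agency effect, is modest. Verify that readers' detachment stays steady across trait levels before interpreting another null.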